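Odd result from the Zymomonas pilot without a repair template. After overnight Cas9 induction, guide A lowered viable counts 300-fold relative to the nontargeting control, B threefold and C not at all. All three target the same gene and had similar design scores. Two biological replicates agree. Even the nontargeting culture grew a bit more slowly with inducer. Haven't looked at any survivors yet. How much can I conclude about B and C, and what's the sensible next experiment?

You can conclude that B and C kill less well than A under these conditions, but not that they fail to cut. Weak guide activity is my best bet, since design scores transfer poorly to bacteria. However, an overnight count also reflects repair and regrowth of escapers, and Zymomonas can repair breaks from another chromosome copy or by microhomology-mediated joining. The slightly slower control suggests a mild Cas9 or inducer burden, which your comparison already allows for.

Next, verify the B and C constructs and their targets and PAMs in your strain. Then run all four strains with and without inducer, plating at 0, 2, 4 and 8 hours and overnight on selective medium without inducer. An early drop followed by recovery means escapers are taking over, while a curve that tracks the control suggests poor cutting or faithful repair. If you kept induction low to protect growth, also try several times the dose for one generation, within what the Cas9-free parent tolerates, before rejecting B or C. Weak guides may need more Cas9, and the nontargeting control will show whether cells survive the pulse.

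Sequence a 1 to 2 kb amplicon across the target from about eight survivors per guide, using your existing plates if you have them. Deletions indicate cutting and repair, and a missing product may mean a larger deletion. If targets are intact, reinduce those clones and sequence cas9 and the guide from a few resistant ones.

If your aim is simply an edit, go ahead now with A and a donor that removes its target, and design two fresh guides as backups.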